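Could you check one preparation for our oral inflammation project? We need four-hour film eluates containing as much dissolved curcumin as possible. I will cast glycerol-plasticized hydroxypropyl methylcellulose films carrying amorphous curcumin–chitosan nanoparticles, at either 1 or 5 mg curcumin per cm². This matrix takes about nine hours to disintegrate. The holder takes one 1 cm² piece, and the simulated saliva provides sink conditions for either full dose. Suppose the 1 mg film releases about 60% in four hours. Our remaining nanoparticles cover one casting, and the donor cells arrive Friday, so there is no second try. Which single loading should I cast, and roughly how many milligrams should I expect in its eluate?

Your 1 mg film would deliver about 0.6 mg, so the 5 mg film needs to release only 12% to match it. Simple scaling would promise 3 mg, but that assumes the curcumin stays equally available at five times the loading. The question is what else could set that 60%, and whether it would scale.

Saturation of the saliva is excluded by your sink conditions. Chemical degradation could trim the yield, but should take a broadly similar fraction from each dose. Slow transport through swollen polymer fits the nine-hour disintegration, and on its own would still favor the heavier film. However, that slow disintegration also means most particles will meet water while trapped in the gel, where the sink conditions of the bath do not apply.

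There, amorphous curcumin can generate concentrations far above its crystalline solubility. Release then competes with precipitation inside the film, and the 60% could be simply the share that escapes first. At 5 mg, the particles sit closer together, with much less hydroxypropyl methylcellulose per unit of drug to inhibit crystallization. Once crystals form, they consume the supersaturation that drives diffusion outward, and the remaining drug becomes a very slowly dissolving deposit. Nothing you describe rules this out, and the particles stay confined for the entire collection.

Could that really cost enough to reverse the ranking? If both films merely reached the same internal concentration ceiling, the heavier one would tie or win modestly. But earlier crystallization would lower that ceiling, and crystalline curcumin is so insoluble that release could nearly stop. A yield below 12% is therefore plausible, while the lighter film evidently keeps most of its dose available.

Cast the 1 mg/cm² film and expect roughly 0.6 mg of dissolved curcumin at four hours, taking your 60% as given. The 5 mg film risks crystallizing internally and delivering less despite its larger dose. I am fairly sure it would fall well short of 3 mg, but only moderately confident that it would fall below 0.6 mg.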